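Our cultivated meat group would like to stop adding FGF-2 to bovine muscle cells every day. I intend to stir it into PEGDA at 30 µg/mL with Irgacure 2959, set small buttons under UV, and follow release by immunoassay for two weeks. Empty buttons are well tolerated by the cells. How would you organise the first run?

Mixing before curing is customary, but the radicals may leave almost none of such dilute protein recoverable. Rehearsing with a concentrated substitute would conceal this.

Polymerise the buttons first, including 5% potassium 3-sulfopropyl acrylate to bind positively charged FGF-2 and slow its departure. Give them five days in PBS, sterilise, rinse, and bathe them for 24 hours in five times their cast volume of factor, starting at 2 µg/mL.

This extrapolates from IL-4, and FGF-2 is unstable when warm. Try loading cold, measure depletion of the bath, and compare late samples with matched fresh factor in a proliferation assay.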